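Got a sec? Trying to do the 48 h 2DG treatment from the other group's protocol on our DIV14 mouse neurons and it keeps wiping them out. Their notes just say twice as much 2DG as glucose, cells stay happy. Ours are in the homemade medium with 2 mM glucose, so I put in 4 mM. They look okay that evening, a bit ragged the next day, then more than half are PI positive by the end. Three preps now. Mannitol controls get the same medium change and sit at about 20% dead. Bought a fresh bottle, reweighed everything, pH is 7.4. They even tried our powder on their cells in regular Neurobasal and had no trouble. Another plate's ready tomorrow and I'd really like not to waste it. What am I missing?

It's most likely your low glucose. Regular Neurobasal has 25 mM, and the same ratio gets more toxic as glucose falls, even with less 2DG. Neurons can manage on 2 mM alone, but adding a competitor probably leaves too little uptake, and a small supply runs down sooner. Neurobasal also supplies pyruvate, which yours may lack.

Tomorrow, use 10 mM glucose with 20 mM 2DG, and give controls the same glucose with 20 mM mannitol. That should spare them, but check PI at 48 hours, since your medium differs. Confirm inhibition too, for example by a lower NADH/NAD+ ratio at two hours. Run some wells in their exact medium and supplements, confirming that they really use 50 mM 2DG. Measure glucose in the spent medium at 24 and 48 hours.

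If you need low glucose, try 0, 0.5, 1, 2 and 4 mM 2DG, plus 4 mM with 2 mM pyruvate. Rescue by pyruvate points to fuel shortage. Use more medium per well and the highest tolerated dose, or stop at 24 hours. Change medium gently, though 20% control death isn't unusual.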